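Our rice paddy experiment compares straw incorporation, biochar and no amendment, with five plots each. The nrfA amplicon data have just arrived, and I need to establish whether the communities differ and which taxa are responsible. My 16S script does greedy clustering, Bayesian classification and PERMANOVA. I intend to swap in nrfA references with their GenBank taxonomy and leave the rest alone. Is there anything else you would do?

I would change two things, beginning with that taxonomy. Clades of nrfA cut across phyla, so GenBank lineages split the votes among unrelated hosts, and many responders could come back as unclassified Bacteria.

Match every reference copy to a published clade on a protein tree, or mark it unassigned. Keep environmental sequences that fit a clade, padding the gaps in their lineages. Add the clade name to all six ranks, from `CladeD_Bacteria` through `CladeD_Genus`, so that related genes vote together. Classify with a provisional bootstrap cutoff of 50, and give both the clade and the deepest supported taxon. Accuracy is largely untested, so set your final cutoff with held-out references and check the main responders on the tree.

Also replace the greedy step with OptiClust at 97% before classifying. Greedy OTUs can swallow distinct sequences, giving coarser names and less consistent PERMANOVA results, and moving to 98% is no dependable cure. Keep the less abundant OTUs, and see whether your amendment contrasts survive about ten separate rarefactions.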